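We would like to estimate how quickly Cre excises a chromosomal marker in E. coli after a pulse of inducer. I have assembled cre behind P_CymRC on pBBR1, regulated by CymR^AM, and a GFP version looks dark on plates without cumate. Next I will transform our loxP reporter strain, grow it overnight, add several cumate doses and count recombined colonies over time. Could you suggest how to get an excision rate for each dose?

First revert the repressor to Ser110 and Ala171, preserving P_CymRC and the codon-optimized cassette. The two evolved substitutions, S110G and A171V, increase leak on pBBR1 and crowd the response into lower doses. Excision is inherited, so Cre made overnight could use up your substrate before timing begins. Dark GFP colonies cannot exclude this.

Confirm the improvement against the evolved and canonical circuits in the same strain and backbone, because the ranking has had limited testing. Titrate the GFP versions with solvent alone and a few micromolar to roughly 200 µM cumate, extending until output levels off. Divide blank-subtracted fluorescence by blank-subtracted OD600, and choose doses within the graded range.

Next, blot for uninduced Cre and compare uninduced excision with a Cre-free control. Even the reverted plasmid may permit some recombination. If it is substantial, integrate one copy and check again.

Finally, use fresh transformants and measure the unrecombined fraction from time zero. Where its natural logarithm falls linearly with time, the negative slope estimates the rate. Report the solvent-only rate alongside it.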